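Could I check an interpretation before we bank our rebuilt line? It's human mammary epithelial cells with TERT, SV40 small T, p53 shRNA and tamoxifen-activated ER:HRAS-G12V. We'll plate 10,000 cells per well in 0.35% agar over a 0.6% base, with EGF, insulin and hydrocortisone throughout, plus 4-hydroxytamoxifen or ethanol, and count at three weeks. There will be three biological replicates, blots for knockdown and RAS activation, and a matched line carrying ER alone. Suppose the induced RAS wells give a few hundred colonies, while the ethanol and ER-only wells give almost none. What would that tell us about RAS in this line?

The first thing to ask is whether adding 4-hydroxytamoxifen could produce colonies by some route other than RAS. That matters in mammary cells, where the drug might act on endogenous oestrogen receptor. Your matched ER-only line receives the same drug and carries the same binding domain, though, so its nearly empty wells argue strongly against that explanation. The ethanol wells likewise show that neither an insertion effect nor leakiness of the fusion is enough to support growth.

The medium deserves a thought, because EGF and insulin stimulate pathways that RAS also uses, and can help partly transformed mammary cells grow in agar. Had the controls formed many colonies, that could have hidden a RAS contribution. Here the supplements are present throughout and the controls stay almost blank. They may cooperate with RAS, but they cannot account for the difference between wells.

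You might also wonder about the RB pathway, since the line has no large T and strong RAS signalling can cause arrest. Cultured mammary epithelial cells have often already silenced p16, and yours have p53 knocked down as well. Whatever their p16 status, arrest would reduce colony numbers, so it could not create your positive result. Nor is a yield of a few hundred from 10,000 cells troubling. A few percent is an ordinary efficiency in soft agar, and even if only a subset of cells is competent, that subset still needs induction to grow.

With the effect repeating across your three replicates and the blots confirming knockdown and activation, I would be confident in the straightforward interpretation. Switching on HRAS-G12V drives anchorage-independent growth in this TERT, small T and p53-knockdown background, in this medium, and the other alterations do not support appreciable colony formation without it. That is a statement about growth in agar, which leaves tumour formation as a separate question, and it is what you need to know about the rebuilt line. Run the assay as designed and bank the cells on that result.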